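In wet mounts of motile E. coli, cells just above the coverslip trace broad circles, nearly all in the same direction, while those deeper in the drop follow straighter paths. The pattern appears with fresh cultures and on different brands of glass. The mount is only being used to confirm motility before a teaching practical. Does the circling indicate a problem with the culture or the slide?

No, this is normal behaviour for healthy swimming E. coli. The flagellar bundle and cell body rotate in opposite directions, and near a surface they experience opposing sideways forces that bend each run into a circle. The direction is consistent because swimming cells all turn their bundles the same way. Deeper in the drop the surface effect fades, so the paths straighten.

You have confirmed motility and can go ahead. For the practical, use a culture in mid to late exponential phase, pipette gently to avoid shearing flagella, and make mounts just before viewing, since cells slow as oxygen runs out. Use phase contrast or partly close the condenser diaphragm. A nonmotile control helps students distinguish swimming from Brownian jiggling and drift.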